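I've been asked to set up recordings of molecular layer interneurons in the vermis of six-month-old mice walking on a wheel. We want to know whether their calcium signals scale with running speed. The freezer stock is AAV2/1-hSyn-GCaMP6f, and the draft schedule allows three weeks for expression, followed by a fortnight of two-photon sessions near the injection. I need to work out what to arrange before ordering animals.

I shouldn't take those five weeks for granted. With AAV2/1-hSyn-D3cpv in crus II of young mice, nearby interneurons are ready at days 3–4 and finished for imaging around day 6. Then axons bleb and cells die, going by images rather than counts. My indicator, region and age all differ, so I can't assume either that timing or safety.

I'll inject two or three mice at our normal dose and two or three at tenfold less. I'll take stacks every 2–3 days from day 3 to day 38, three days past our planned end, and look for beaded axons and absent cells. A bright field won't count as a pass.

If the normal dose is clean, the draft stands. If only the dilution is clean and gives enough signal, I'll switch to it.

My fallback is early imaging with 15% D-mannitol in PBS, 30 mL/kg intraperitoneally, 15 minutes before the virus, and window mounting 24 hours later. That roughly doubles the time with D3cpv, but I'd have to pilot it here and finish 2–3 days before any damage. I'll order only the pilot animals now.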